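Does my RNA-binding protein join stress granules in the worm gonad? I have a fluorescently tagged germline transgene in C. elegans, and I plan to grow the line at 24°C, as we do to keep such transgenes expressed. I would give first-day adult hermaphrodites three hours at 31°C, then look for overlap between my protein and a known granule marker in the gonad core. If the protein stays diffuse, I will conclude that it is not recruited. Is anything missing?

Growing the line warm is the usual way to limit silencing, but it nearly abolishes the structures you want to examine. After your shock, fewer than one in ten animals reared at 24°C form large core granules, against roughly nine in ten reared at 20°C. Your protein could look diffuse simply for lack of granules to join.

This is easy to overlook. A somatic hsp-16.2 reporter is still induced normally, and oocytes can still form granules. The change is probably specific to the core.

Set the experiment up as follows.

1. Raise every group at 20°C from hatching. Avoid 25°C and brief warm spells, which might also interfere. Moving warm-grown worms down late may not restore the response.
2. Confirm that your tagged protein is visible at 20°C. Pair it with a marker that works there, such as CGH-1 staining or a TIAR-1::GFP knock-in, in a separate channel.
3. Put one-day-old adults on sealed, seeded plates in a 31°C water bath for three hours. Leave controls at 20°C.
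4. Image or fix immediately, because granules return to baseline within about four hours at 20°C.
5. Using the known marker alone, class each core as having large, small or no granules. Record oocytes separately. If only oocytes respond, check the rearing temperature and the genotype, since losing tiar-1 gives that pattern too.
6. Assess your protein's overlap with the marker in cores that have large granules.

If the transgene goes silent at 20°C and you would need a new strain, run a comparison before building one. Rear siblings at 20°C and 24°C, heat about 30 stage-matched adults from each, and score the known marker blind beside unstressed controls. Keep the warm culture only if both groups mostly form large granules. Otherwise, make a line that is visible at 20°C and test recruitment in that.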